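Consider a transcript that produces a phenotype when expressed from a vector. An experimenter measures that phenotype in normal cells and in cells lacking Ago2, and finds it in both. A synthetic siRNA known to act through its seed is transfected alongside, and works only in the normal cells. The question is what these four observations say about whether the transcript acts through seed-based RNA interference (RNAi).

Begin with how repression arises. A guide loads into an Argonaute and pairs with targets through positions 2–7. Slicing is unnecessary, so all four Argonautes can contribute. Deleting Ago2 leaves whatever Ago1, Ago3 and Ago4 supply.

That remainder depends on loading, which may differ between a transfected pulse and sustained expression. This explanation is unproven, but an siRNA can fall silent in knockout cells where expressed shRNAs still work. The four observations therefore fit either mechanism. Findings vary across laboratories, so measure the remainder yourself.

1. Because delivery may matter, hold it constant. Express at least two known seed-acting shRNAs and a scrambled control with vectors, selection and timing comparable to the transcript's. Confirm expression.

2. Because genotype can shift the baseline, calculate each effect within its genotype. For a falling readout, effect = 1 − (construct readout ÷ negative-control readout).

3. Interpret the controls first, since the inference rests on them. If their effects vanish while the transcript's remains, that argues against RNAi. If they persist or are missing, conclude only that Ago2 is unnecessary here. RNAi is neither excluded nor demonstrated.

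4. Because persistent controls suggest remaining capacity, remove Ago1 and Ago3 too, repeat the controls and measure Ago4. Removing Drosha or Dicer cannot substitute, as fragments can load without them.

5. Because Ago2 dependence varies with background, try another line.

6. Because RNAi requires loaded guides, recover all four Argonautes with the TNRC6-derived T6B peptide and sequence their small RNAs alongside an empty-vector sample. Calculate the share of all reads that are transcript-derived and 18–25 nucleotides long, extract their seeds, and test abundant species as siRNAs.

7. Because guides share Argonautes, also compare seed-toxicity scores, where available, between enriched and depleted endogenous RNAs. This last comparison provides only correlation.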